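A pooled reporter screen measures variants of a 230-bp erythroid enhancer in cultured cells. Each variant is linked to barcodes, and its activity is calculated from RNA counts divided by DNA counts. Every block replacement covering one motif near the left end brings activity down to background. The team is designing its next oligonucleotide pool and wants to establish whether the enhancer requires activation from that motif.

Consider a bookkeeping model of log(RNA/DNA). Let B represent the remaining enhancer, A the site's activation, R neighboring repression, and D any interference from a locally damaged complex.

The wild type gives B + A − R. A substitution gives B − R − D. Their difference is A + D, so even many agreeing replacements cannot isolate A.

Removing the neighborhood ideally leaves B, a drop of A − R. Therefore include two nested left-end truncations beside the wild type and two full-motif, spacing-preserving substitutions. Loss in both classes supports activation, although truncation removes other sites too.

An active truncation leaves two explanations: D is large, or A and R roughly cancel. To probe D, invert 50–80 bp around the site, with and without substitution, using two sets of breakpoints. Rescue supports disruption if the unmutated inversion works. To probe R before dismissing A, especially without rescue, mutate neighbors alone and with the substitution. Increased or restored activity suggests repression.

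The mechanism behind D is inferred and its prevalence unknown, so use these terms to choose constructs without fitting them as constants.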